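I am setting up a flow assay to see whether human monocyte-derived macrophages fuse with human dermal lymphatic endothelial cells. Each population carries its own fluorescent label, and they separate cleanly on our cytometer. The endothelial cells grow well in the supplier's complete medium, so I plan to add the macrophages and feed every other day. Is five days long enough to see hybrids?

Five days is reasonable, but that medium may hide fusion. Rodent cells barely fuse in rich serum, whereas withdrawing it raises double-positive counts severalfold or more. Allow one night in serum for attachment, rinse three times, then culture for five days in low-glucose DMEM plus 1% BSA, omitting serum and growth supplements. Neither human cells nor complete endothelial media have been compared this way, so pilot both media side by side. Monitor survival and look for multiple intact nuclei in dual-labeled cells, since macrophages that eat dying neighbors also carry both colors.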